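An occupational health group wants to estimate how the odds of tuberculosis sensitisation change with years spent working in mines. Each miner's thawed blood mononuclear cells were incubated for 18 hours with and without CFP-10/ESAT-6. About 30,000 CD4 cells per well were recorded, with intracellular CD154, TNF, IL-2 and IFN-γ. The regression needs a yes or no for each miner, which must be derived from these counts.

Stimulated frequency comprises background b, specific response s and stimulation-induced non-specific activation a. Subtraction leaves s + a, with 95% counting error near ±1.96√(2b/N) for small responses. With N = 30,000 and CD154 background of 0.4%, that is ±0.10 percentage points. Unsensitised miners can therefore easily score positive.

To reduce b and a, count cells expressing IFN-γ, TNF or IL-2. To control noise, require a Benjamini–Hochberg-adjusted, one-sided Fisher's p ≤ 0.01. To guard against remaining activation, also require at least threefold background.

CD154 findings vary between laboratories, so check both readouts against miners' interferon-gamma release results.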